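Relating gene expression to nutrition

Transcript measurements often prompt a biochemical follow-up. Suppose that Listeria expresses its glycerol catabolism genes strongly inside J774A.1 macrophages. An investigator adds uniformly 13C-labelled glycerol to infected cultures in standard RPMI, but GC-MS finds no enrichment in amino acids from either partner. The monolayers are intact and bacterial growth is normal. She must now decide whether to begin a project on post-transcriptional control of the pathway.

An apparent conflict between expression and activity needs explaining only if the substrate reached the bacteria. Unlabelled host protein leaves that in doubt. Standard RPMI supplies 11 mM glucose, and less than a quarter of that can prevent glycerol labelling of both partners. Merely lowering glucose is therefore unreliable, however healthy it keeps the culture.

Before starting the project, repeat the measurement. Raise the macrophages in ordinary medium, wash them at infection, and use glucose-free RPMI with 2 mM glutamine and 20 mM [U-13C3]glycerol from then on. Limit this period to roughly six hours to spare the host, and check survival and bacterial numbers against glucose-fed cultures. Adding tracer to those controls also tests the glucose effect, which rests on limited evidence and has no established mechanism.

Measure the two protein fractions separately and correct for natural abundance. Bacterial enrichment several times that of the host, including triply labelled aspartate, indicates a working pathway under these conditions. If both remain blank, investigate delivery before proposing any regulatory explanation.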